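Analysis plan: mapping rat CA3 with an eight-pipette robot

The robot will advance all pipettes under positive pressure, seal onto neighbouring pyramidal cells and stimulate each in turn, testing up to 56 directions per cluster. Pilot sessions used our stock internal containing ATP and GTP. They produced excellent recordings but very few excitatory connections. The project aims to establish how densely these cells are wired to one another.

The primary analysis will test whether recording itself hides connections. Robotic pipettes also spill solution, and its nucleotides may suppress transmission severalfold despite excellent recordings. Because evidence for this is limited, we will apply no fixed correction.

We will interleave stock and ATP/GTP-free internals across separate, matched slices, filling all eight pipettes alike and monitoring rundown. After at least 500 directions per solution, we will calculate connections per direction and the ratio between solutions, bootstrapping by animal. A clearly higher nucleotide-free rate will indicate masking. We will not infer sparse wiring or cut axons before this comparison.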